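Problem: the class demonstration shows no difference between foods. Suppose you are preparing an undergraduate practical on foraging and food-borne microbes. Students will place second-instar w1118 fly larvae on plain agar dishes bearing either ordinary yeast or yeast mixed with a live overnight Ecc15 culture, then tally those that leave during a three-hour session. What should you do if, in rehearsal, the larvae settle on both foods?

Replace the plain agar with LB or apple agar. Larvae stay on Ecc15 yeast on unsupplemented plates but soon leave it on nutrient ones, seemingly because the bacteria need nourishment to become repellent.

Rehearse again with LB and plain dishes side by side, each with clean and contaminated food. Use 100 µL of cells at OD600 200 per 0.5 g of yeast. On LB, most larvae should leave the bacteria within 2.5 hours while clean patches stay occupied. If none leave, check the dose. When the contrast appears, pour LB for the whole class.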